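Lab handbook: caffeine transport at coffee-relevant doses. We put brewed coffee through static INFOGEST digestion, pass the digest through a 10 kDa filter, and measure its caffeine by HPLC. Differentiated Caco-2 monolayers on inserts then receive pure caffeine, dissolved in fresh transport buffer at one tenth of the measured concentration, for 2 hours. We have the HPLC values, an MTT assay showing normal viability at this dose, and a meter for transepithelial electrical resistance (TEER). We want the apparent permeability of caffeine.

1. Dose the cells with the caffeine solution as planned, with no extra cleanup, after recording TEER on washed, equilibrated monolayers. Extra cleanup matters when the digest itself touches the cells. A 10 kDa filtrate diluted 1:10 can sharply lower TEER despite normal MTT viability, which inflates apparent absorption. That situation calls for a 3 kDa filter, which generally preserves the barrier at 1:10, while 1:5 depends on the food. Here the digest goes only to the HPLC, so no digestive fluid or other coffee component reaches the cells.

2. Run buffer-only inserts alongside the dosed ones, because washing and handling alone can disturb resistance.

3. Incubate at 37°C and sample the basolateral side at several early times and at 2 hours, replacing the volume removed. Caffeine crosses quickly, so you need early points to capture the initial rate.

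4. Read TEER again and calculate normalized TEER (%) = 100 × (treated after / treated before) / (control after / control before). Require both this value and viability to reach 80% of control, as a routine check that the monolayers stayed intact.

5. Measure caffeine in the samples and correct for the amounts withdrawn. Also measure the final apical solution, so that a mass balance can reveal any losses.

6. Calculate apparent permeability as (dQ/dt) / (A × C0), where dQ/dt is the initial transport rate, A is the insert area, and C0 is the starting apical concentration. Report it as the permeability of pure caffeine, since the coffee only set the dose.

7. Revisit the preparation if you later apply actual digest. Results on filter cutoffs are mixed between labs, so check TEER and viability on your own monolayers first. For the present experiment, keep the 10 kDa filter and proceed as usual.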